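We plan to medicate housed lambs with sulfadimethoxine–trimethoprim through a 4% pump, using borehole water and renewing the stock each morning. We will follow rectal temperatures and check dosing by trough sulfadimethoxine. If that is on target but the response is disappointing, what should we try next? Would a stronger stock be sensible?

You would be adjusting a mixture on the evidence of just one component. In a concentrated stock, the less soluble component can fall behind without affecting the reading for the other, and adding more product may only leave more behind.

Trough trimethoprim can be near 5% of target when sulfadimethoxine looks right, probably through precipitation, although the fresh stock appears uniform. You could therefore raise the sulfonamide dose while leaving the real shortage untouched.

First assay each drug separately, in the tank and at several troughs, before renewal and about 1, 4, 8 and 12 hours after it. Low trimethoprim in the tank puts the loss there, whereas a drop between tank and trough points to the pump or lines. If recovery is poor, try another formulation or a weaker stock pumped faster, such as 10-fold at 10% in place of 25-fold at 4%. Neither is a proven fix, so measure both drugs at the troughs again, and have your vet review the choice of treatment, because even fully delivered oral trimethoprim barely reaches the blood of weaned lambs and is unlikely to improve the response.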